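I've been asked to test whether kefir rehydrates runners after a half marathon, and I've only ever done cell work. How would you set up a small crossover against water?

I'd have about 12 runners complete two visits a week apart, in randomised, balanced order. Replace the race with a standardised run losing about 2% of body mass, which is easier to repeat. Get ethics approval, exclude milk allergy and lactose intolerance, and pilot two people for tolerance.

Match the previous day's diet and exercise, and check arrival urine specific gravity is below 1.020. Weigh runners nude and dry, after voiding, before and after running. Give kefir or water supplying 150% of mass lost as water (drink mass minus solids), in four portions over an hour. If that much kefir is intolerable, use 100% in both arms.

Collect all urine hourly for four hours, allowing nothing else to eat or drink, and score gut symptoms. Weigh any stools and ask about later diarrhoea. Even in lactose-tolerant runners, unabsorbed carbohydrate can increase stool water, so urine alone could flatter kefir. Compare percentage retention, 100 × (water intake minus urine minus stool water) / water intake, with a paired t-test, trying 75% and 90% for stool water content.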